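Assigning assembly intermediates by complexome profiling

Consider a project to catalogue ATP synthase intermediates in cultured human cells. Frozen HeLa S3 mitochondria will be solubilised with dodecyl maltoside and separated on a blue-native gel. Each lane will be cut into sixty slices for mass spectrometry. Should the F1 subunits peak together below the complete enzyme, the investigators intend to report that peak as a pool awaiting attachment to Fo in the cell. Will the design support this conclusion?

The design cannot support it alone. A mass spectrometer identifies the proteins in a slice, but cannot say when they parted from the rest of their complex. The profile therefore inherits whatever happened during electrophoresis.

Blue-native separation yields a distinct F1 band from some dodecyl maltoside extracts of frozen mammalian material, including HeLa S3 cells. The probable explanation is that Coomassie G-250 dislodges some F1 from Fo. F1 released during the procedure would supply just the peak being sought, and treating it as an intermediate would understate assembly. Finer slicing and more replicates cannot resolve this ambiguity.

The essential control is to separate a single extract by two methods.

1. Take an extract that shows free F1, and divide it between parallel blue-native and high-resolution clear-native runs.
2. Prepare 3–12% gradient gels with 3% stacking gels.
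3. Adopt all the clear-native conditions together. Coomassie is omitted, the cathode buffer contains mixed anionic and neutral detergents, and the sample receives one-tenth volume each of 50% glycerol and 0.1% Ponceau S.
4. Apply an identical protein load, in the range of 5–10 µg, to each gel.
5. Immunoblot both for the F1 subunit ATP5A, since antibodies to Fo miss free F1.
6. Express F1 relative to holoenzyme on each blot.

Comparable proportions direct attention to the sample, including its freezing and extraction. A reduced proportion under clear-native conditions implicates the blue-native procedure as a whole, without singling out the dye.

The investigators should complete this control before submitting slices for analysis. If the F1 pool depends on blue-native conditions, clear-native separation is the first alternative they should try for measuring assembly.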